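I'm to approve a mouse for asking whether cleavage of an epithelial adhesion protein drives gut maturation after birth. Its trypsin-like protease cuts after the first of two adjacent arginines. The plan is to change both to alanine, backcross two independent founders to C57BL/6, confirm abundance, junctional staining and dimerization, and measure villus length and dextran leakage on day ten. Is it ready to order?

Off-target editing is the obvious objection, but two independent, backcrossed lines cover that well enough.

I'm less happy that every validation step shows the protein is there, while the conclusion needs it to work. Anything that fails after the last checkpoint gets counted as a success. Malaria cysts in a mosquito's gut mislead in this way: in the heat, many infections never reach the salivary glands, so cyst counts exaggerate infectiousness.

Our cysts would be the stained junctions, and our glands a sealed intestine. This protein with two alanines can be abundant, correctly placed and dimerized, yet leave pups dying at two to three weeks, much as if it were missing. Whether that reflects structural damage or a fuller block of necessary cleavage is unresolved. We could credit cleavage with a role in maturation when we had merely broken the protein.

So it isn't ready. I'll ask to change only the P1 arginine, just before the cut, to glutamine, which loses the charge and keeps similar bulk. That alone prevents nearly all excess cutting when the protease is unrestrained, so the second change buys little. The neighbor stays unless tissue blots show substantial cleavage.

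The single mutant may still be partly defective, so I'll add survival, histology and permeability comparisons with wild-type, substrate-null and protease-null mice. If homozygotes resemble the protease null, that suggests cleavage is needed. If they resemble the substrate null, I'll reject the allele however well it stains.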